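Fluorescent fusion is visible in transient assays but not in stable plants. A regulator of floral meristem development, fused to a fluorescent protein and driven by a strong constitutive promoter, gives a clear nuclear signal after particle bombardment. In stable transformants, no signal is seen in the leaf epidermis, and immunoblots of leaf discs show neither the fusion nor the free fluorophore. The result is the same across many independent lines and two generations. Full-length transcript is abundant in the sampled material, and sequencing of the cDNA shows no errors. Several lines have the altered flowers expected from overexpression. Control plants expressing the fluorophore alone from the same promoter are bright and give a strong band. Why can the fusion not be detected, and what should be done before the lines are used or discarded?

Most likely the fusion is made but rapidly degraded in leaves. Many developmental regulators are stable only where a partner or signal protects them, and the proteasome can destroy the attached fluorophore as well. Abundant, correct transcript argues against conventional silencing, while the altered flowers suggest that active protein accumulates somewhere. Bombardment delivers enough DNA to overwhelm normal turnover.

Keep the lines and look first where the protein acts. Image dissected inflorescence meristems and young buds by confocal microscopy, using lines with the phenotype and wild type for autofluorescence. Blot the same tissues beside leaf. Nuclear signal and a full-length band in apices would largely settle whether the lines are usable.

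To test turnover, treat seedlings or leaf discs with 50 µM MG132 for four to six hours alongside a solvent control, then image and blot. Appearance of the fusion supports proteasomal degradation. A negative result is less informative, so confirm that ubiquitinated proteins accumulated.

The second possibility is that a scarce nuclear protein is being missed or lost in extraction. Free fluorophore is abundant and soluble, making it a poor control for this. Grind frozen tissue directly into hot SDS buffer, or concentrate the fusion by isolating nuclei or immunoprecipitating from a gram or more.

Less likely is translational repression, worth pursuing if the transcript carries a known microRNA site, as AP2 family members do. Polysome profiling or a version with silent changes in that site would test it.

Before using the lines, confirm that the phenotype cosegregates with the transgene and that the endogenous gene is not suppressed. Complementing a mutant is the best evidence that the fusion functions. If protein is detectable only in apices, do your experiments there. If it is undetectable everywhere, the lines may still serve for phenotyping, but for imaging or biochemistry, rebuild with a brighter tag at the other terminus or use an inducible promoter, which avoids selection against high expressers during transformation.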